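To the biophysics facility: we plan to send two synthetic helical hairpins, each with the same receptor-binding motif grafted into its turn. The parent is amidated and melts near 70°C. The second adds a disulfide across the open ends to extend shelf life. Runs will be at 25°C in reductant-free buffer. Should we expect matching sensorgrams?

Thank you for the details. The bridge should not open during the run, since your buffer contains no reducing agent.

Expecting a match, though, rests on a structural sign being taken for full activity. Such signs are optimistic whenever the job demands more than they measure. Fly geneticists see this when cholesterol carries hormone-deficient larvae through one moult, probably using leftover enzyme activity. It looks like rescue, but development stops short.

Your parent's stability likewise shows that it gets as far as forming helices. It may seldom hold them at the spacing that the receptor requires. If so, tying the ends could alter the turn, and a concentration series chosen for the parent might saturate throughout for the variant, obscuring its real affinity.

We would not assume a match. In grafted bundles of similar stability, a scaffold-only disulfide remote from the motif can improve affinity more than tenfold, exceeding nearby crosslinks, probably because stiff helices transmit the constraint. That rests on little evidence, and for a hairpin it is only a suspicion. Please supply verified monomers, and add a variant bridged near the turn so that locations can be compared. We will scout each from 5 nM to 50 µM, then run separate twofold series centred on the individual estimates, allowing a long dissociation phase.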